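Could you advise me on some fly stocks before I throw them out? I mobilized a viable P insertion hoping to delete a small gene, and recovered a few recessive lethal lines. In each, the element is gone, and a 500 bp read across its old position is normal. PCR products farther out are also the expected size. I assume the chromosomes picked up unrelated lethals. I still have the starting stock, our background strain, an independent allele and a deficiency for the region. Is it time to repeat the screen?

Keep the stocks, and sequence those normal-sized products. An excision line with no trace of the element can carry an insertion or deletion of a few bases 1–2 kb away. Your read does not reach that far, and a routine gel cannot resolve so small a change. Here is how I would proceed.

1. Put each lethal over a GFP balancer and extract DNA from nonfluorescent embryos, which are the homozygotes.

2. Design overlapping amplicons reaching at least 2 kb to either side of the insertion, and extend them to take in the entire transcript and promoter. Expect about 5 kb for a small gene.

3. Sequence all of them from your lethals, the starting stock, the background strain and the independent allele. This step matters most. You need the parental sequence because the genome assembly cannot tell you which differences were there before mobilization.

4. Retain every change unique to a mutant, however small, including those in non-coding sequence. Confirm each from a separate PCR.

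5. Meanwhile, cross the lethals to the deficiency, the independent allele and mutations in neighboring genes. Failure to complement both the deficiency and the allele implicates your locus. Complementation of the deficiency would support your idea of an unrelated lethal.

6. Confirm the gene by transgenic rescue, and measure its expression and that of its neighbors. A small lesion can leave transcript levels normal.

7. If the lethality maps here but the sequence is unchanged, extend the search for a regulatory mutation. Nobody knows the maximum distance.

For now, record that the element is lost, the site is intact, the flanks are unsequenced and the cause is undetermined. Evidence for these distant lesions is sparse, and their origin in excision repair is inferred, so let your own reads and crosses decide. Even successful rescue identifies only the gene, without proving that a particular indel is responsible.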